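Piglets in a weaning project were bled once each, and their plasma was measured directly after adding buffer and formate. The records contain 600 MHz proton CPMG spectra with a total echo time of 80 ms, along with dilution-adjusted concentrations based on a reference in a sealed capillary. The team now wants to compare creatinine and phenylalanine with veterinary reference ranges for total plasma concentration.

Consider a molecule that repeatedly attaches to albumin and lets go. While attached, it tumbles slowly and loses transverse magnetization quickly. If exchange is fast, the whole population shares one increased relaxation rate.

That rate has two consequences. Less signal survives the echoes, so the recorded concentrations can fall short by up to about a third. The line also widens, because its natural width is 1/(πT₂). Extra width therefore reports missing area.

To isolate it, fit one resolved line's full width at half maximum in each spectrum. Subtract its width in a well-shimmed protein-free standard with the same buffer, temperature and apodization. Then subtract formate's sample-minus-standard width difference, which reflects shimming because formate stays unbound. Call the remainder b, in Hz.

Empirical calibration at these settings supplies the final link:

Estimated total = recorded concentration × (0.9984 + 0.567b).

Thus b = 0.40 would raise 80 µM to 98 µM. Apply this per piglet and metabolite, without further T₂ correction. The reasoning fails for slow exchange or vanished peaks. The coefficients come from one spectrometer, so verify them on methanol-extracted pig plasma.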